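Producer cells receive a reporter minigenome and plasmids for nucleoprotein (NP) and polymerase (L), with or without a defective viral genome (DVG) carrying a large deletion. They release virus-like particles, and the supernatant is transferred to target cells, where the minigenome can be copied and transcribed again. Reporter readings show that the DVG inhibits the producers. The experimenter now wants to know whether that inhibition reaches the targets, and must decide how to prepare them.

As a simple model, write target signal as S = m × a, where m is the minigenome delivered and a is the output per delivered copy. Comparing supernatants gives

R = S(DVG) / S(control) = [m(DVG) / m(control)] × [a(DVG) / a(control)].

Reduced packaging lowers the first factor. Continued competition for scarce NP and L lowers the second. Supplying both proteins to targets, the obvious way to gain signal, can relieve that competition. If amplification also reaches a plateau, a smaller input yields more output per copy, canceling the first factor. R then approaches one despite reduced delivery. Untransfected targets should therefore be the primary readout whenever they give enough signal. The procedure follows from this.

1. Titrate the producer plasmids so that minigenome gives a strong signal while NP and L remain limiting. Halving both should clearly lower the reading.
2. Use a minigenome near natural segment length, since a short one can miss inhibition by longer DVGs.
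3. Give the primary targets no plasmids and rely on a bright reporter. One workable design encodes nanoluciferase, glycoprotein and matrix protein, with transfer at 72 hours and reading 72 hours later.
4. Divide each supernatant between untransfected and helper-supplied targets, and calculate R separately for each. Masking appears as R below one in the former and near one in the latter.
5. Verify that the untransfected control clearly exceeds background from producers lacking L and falls with dilution. If helpers are essential, scale them to well area, titrate them, and retest dilution.
6. Quantify minigenome and DVG RNA in the particles to estimate the first factor. Isolating the second requires another comparison at matched minigenome input.

Competition is a likely explanation rather than a proven one. Evidence for masking is limited to a Tacaribe virus system, and lower helper doses are untested, so keep both target conditions in any new system.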